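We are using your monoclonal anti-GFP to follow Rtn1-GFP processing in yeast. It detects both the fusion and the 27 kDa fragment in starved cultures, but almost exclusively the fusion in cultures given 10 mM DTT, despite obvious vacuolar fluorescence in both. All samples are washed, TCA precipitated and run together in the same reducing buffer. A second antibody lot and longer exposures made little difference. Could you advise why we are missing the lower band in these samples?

The most likely explanation is that the DTT-treated cells make very little free GFP. Detection of the 27 kDa band in starved samples on the same blot shows that the antibody and transfer are working. At 10 mM, DTT can impair vacuolar proteolysis, probably in part by disrupting protease folding and maturation. Rtn1-GFP can then reach the vacuole and fluoresce while remaining full length, so a weaker fragment need not mean less ER-phagy than in starvation. DTT carryover is unlikely to matter, as your samples are washed, precipitated and all run reduced.

The other possibilities are that only a small fraction of the reporter is delivered, or that the fluorescence comes from ER pressed against the vacuole. We suggest these checks, in order:

1. Reprobe your existing samples for CPY or Ape1. Precursor accumulation with DTT would support impaired vacuolar processing, although a transport defect can also cause it.

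2. Compare starvation alone with starvation plus 10 mM DTT, using both blotting and imaging. Loss of the fragment despite similar vacuolar fluorescence is the clearest sign of blocked digestion. Normal cleavage would instead suggest that DTT alone simply gives less delivery.

3. Wash DTT-treated cells into fresh medium and sample at zero, one, two and four hours. Appearance of free GFP would support a reversible block. Omit cycloheximide, since recovery may require new proteases.

4. Take confocal sections with FM4-64 to confirm that the signal is inside the vacuole, using an untagged strain to exclude autofluorescence.

For your next experiment, try 1 to 3 mM DTT, or tunicamycin at about 1 to 2 µg/ml, which induces ER stress without acting as a reductant. Keep starvation as your positive control, and include a protease-deficient strain (pep4Δ in budding yeast) to confirm that the fragment is vacuolar.

If 10 mM DTT is essential, or you want to rank it against starvation, quantify delivery by microscopy, because the free GFP fraction is likely to underestimate it. Background-corrected vacuolar fluorescence over whole-cell fluorescence, minus the untreated value, gives a rough estimate, although it is sensitive to vacuolar pH. A different antibody is unlikely to help, and you can keep your current dilution and blotting conditions.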